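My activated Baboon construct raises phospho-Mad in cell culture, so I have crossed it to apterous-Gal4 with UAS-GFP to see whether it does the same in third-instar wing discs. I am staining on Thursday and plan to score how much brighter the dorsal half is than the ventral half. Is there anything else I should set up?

Be ready for a dimmer dorsal half. You will see the remaining Thickveins signal plus Baboon's direct output. Excess Baboon can reduce the first, probably by tying up their shared partner Punt, while dSmad2 blocks the second. Unstimulated cultures have little baseline to lose.

Within the GFP domain, score loss centrally and gain laterally, using the ventral stripes to verify staining. Add crosses for Baboon plus Punt and for Punt alone. Recovery or overshoot specific to the combination supports titration, although Punt could also simply strengthen Baboon.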